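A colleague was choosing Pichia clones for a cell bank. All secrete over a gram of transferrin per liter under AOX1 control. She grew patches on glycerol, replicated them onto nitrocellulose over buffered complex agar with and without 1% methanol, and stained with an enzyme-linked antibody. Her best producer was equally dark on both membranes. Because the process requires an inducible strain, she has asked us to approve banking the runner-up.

These membranes do not justify dropping her best clone. A strong secretor can stain fully without added methanol, probably because leaving glycerol partly derepresses AOX1 and hours of accumulated protein saturate the stain. The evidence for this is thin, so she should test inducibility directly. She should grow cultures with and without methanol, match their densities, and compare serial dilutions of the supernatants by Western blot. Her membrane's negative control should be an empty-vector strain. If that stays pale and the dilutions show good induction, she can bank her best producer.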